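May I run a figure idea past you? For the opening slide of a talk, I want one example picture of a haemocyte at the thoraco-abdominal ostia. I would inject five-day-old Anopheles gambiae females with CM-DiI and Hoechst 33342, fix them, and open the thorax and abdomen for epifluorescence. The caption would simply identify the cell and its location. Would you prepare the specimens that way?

Yes, I would. The time to avoid dissecting first is when you need to know how many haemocytes lie at the junction or in the first segment, or how many mosquitoes have them. Opening the body can leave fewer identifiable cells in that region, so those measurements are made through the intact dorsal cuticle.

You need a single example and will infer no number from it. Some haemocytes stay visible after dissection, and any you miss have no bearing on your caption.

Let the injected females label for 20 minutes at 27°C, anaesthetise them on ice, and fix them. Dissect several so that you have a choice of fields. Find the ostia at 200–400× and look for a clearly outlined cell, 9–18 µm across, with both the CM-DiI signal and a Hoechst-stained nucleus. Capture both channels and a transmitted-light view for orientation, then add a scale bar.

Keep your usual dissection and put the clearest cell on the slide.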